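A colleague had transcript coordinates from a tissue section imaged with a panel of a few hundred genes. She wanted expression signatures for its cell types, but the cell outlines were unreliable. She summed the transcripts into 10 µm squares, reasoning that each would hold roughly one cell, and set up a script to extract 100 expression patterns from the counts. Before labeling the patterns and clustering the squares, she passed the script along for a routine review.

Start with 40 µm squares, and choose the final width by counting the genes behind each component. Independent component analysis (ICA) suits this job because it separates overlapping signals, so a square may hold several cell types. It does need enough transcripts for each type's markers to vary together. Cell-sized squares catch sparse fragments, which is probably why they can yield components describing single genes.

Rebuild the grid at 10, 20, 30, 40, 60 and 90 µm, omitting squares with fewer than five transcripts. Apply sctransform, run FastICA on all genes with about 100 components, and retain those with kurtosis above 3. Count a gene as a contributor when its loading lies at least three standard deviations from that component's mean loading. Plot the fractions of components with one contributor and with at most three against width. Stay comfortably above the size where they shoot up, while still resolving the anatomy of interest.

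Agreement between reruns would not validate the original grid, since one abundant gene can produce a very stable component.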